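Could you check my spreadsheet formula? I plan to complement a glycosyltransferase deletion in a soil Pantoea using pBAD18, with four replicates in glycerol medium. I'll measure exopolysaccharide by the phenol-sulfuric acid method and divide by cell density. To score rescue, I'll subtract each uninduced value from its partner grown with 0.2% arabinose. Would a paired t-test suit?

Before choosing a test, look at what you're subtracting. It assumes that a repressed gene contributes nothing, but faint activity can add up. Bacteria carrying a repressed, hyperactive enzyme for moving DNA can die out, probably because a little is made anyway. Your multicopy plasmid might likewise make enough transferase unprompted, and you would subtract away the rescue itself.

Your score could even be negative. One Erwinia transferase rescues fully without arabinose, yet gives mutant levels when induced. Nobody knows why, or whether yours will.

Add empty-vector mutant (M) and wild type (W), and score your complemented strain (C) as 100 × (C − M)/(W − M) at each dose, starting with zero. Reproducible rescue there counts. Also induce the construct in the wild type. If production or growth falls below its empty-vector control, don't hold the induced score against the gene.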